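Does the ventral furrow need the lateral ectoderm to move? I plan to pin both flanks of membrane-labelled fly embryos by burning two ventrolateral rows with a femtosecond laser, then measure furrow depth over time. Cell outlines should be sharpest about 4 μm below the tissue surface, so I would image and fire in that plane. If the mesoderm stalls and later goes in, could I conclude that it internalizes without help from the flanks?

**Best answer:** Your firing plane, 4 μm down, is the detail that matters. In gastrulating Drosophila, anchors made 2–5 μm below the surface resist and then detach, letting movement resume. A late furrow could simply mean that your flanks had come free.

Anchors made where the epithelium meets the vitelline membrane can last through invagination. That contrast comes from hands-on experience rather than a controlled comparison, but you should plan around it.

Before the furrow forms, focus apically, as close to the vitelline membrane as you can. Refocus along each anterior–posterior row as the egg curves away. Start with 40 ms per spot and 200 mW at the filled back aperture, which are values for a 1,030 nm, 50 MHz laser and a 25×/1.1 NA water objective.

Take a frame every 15–20 s, and examine kymographs for burns that come loose or ectoderm that tears away from them. Analyse anything after such an event separately. Keep your 4 μm plane for viewing, fire at the interface, and judge internalization only while both rows hold.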